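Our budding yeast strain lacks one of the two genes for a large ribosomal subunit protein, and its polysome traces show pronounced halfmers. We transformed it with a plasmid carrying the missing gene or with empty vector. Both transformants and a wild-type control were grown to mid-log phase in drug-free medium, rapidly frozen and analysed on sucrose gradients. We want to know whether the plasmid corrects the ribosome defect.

Too few 60S subunits leave 40S subunits waiting at start codons, and each waiting subunit on a translated mRNA makes a halfmer. Restoring 60S should therefore remove the shoulders. That logic of disappearance fails for ZNF598 inhibition in anisomycin-treated cells, where halfmers form even in knockouts. Here no drug was applied, so score them as usual. With H as halfmer area divided by total ribosomal area, percentage correction is 100 × (Hvector − Hplasmid)/(Hvector − Hwild type). Check that free 60S and polysomes recover as well.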